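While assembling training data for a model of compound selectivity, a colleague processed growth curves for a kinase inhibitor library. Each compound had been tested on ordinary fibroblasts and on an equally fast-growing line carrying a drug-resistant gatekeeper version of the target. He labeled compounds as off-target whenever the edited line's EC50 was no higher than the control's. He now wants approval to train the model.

Those labels need checking first. Cells may mask a half-active mutant by using a backup kinase, so compounds hitting both kinases can lose or reverse their expected shift. The model would learn those errors.

He should compare mutant and wild-type phosphorylation of a separate substrate, drug-free and per unit enzyme. Because evidence for such compensation is slim, he should also test both lines with a selective backup inhibitor and a backup-sparing target inhibitor that the mutant resists. Increased mutant sensitivity to just the first supports compensation. If the allele is weak, he should relabel those compounds as unresolved.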